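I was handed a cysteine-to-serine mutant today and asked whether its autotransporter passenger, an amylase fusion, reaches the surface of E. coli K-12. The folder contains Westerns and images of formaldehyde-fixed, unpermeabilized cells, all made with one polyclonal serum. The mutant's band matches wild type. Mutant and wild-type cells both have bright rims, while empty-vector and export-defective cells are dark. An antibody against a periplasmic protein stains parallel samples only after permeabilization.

I first need to be sure that the stained cells were intact, since antibody entering damaged cells could label passenger that never left. The periplasmic control settles that, and the dark export-defective cells agree. The empty-vector sample tells me that the signal is specific to the passenger.

A cysteine substitution does make me pause. One such change can abolish polyclonal staining of an exported, functional passenger while its Western band stays normal, apparently because the altered fold hides epitopes. Had this mutant been dark, I would have needed proteinase K shaving or an independent surface tag before saying that export had failed.

But this mutant has bright rims. The serum plainly finds its epitopes, and it finds them on the outside of intact cells. Hidden epitopes could explain a missing signal, and I have no missing signal to explain.

I will read the images in the usual way and report that the mutant reaches the surface, attaching the controls. This question needs no digestion or new construct.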